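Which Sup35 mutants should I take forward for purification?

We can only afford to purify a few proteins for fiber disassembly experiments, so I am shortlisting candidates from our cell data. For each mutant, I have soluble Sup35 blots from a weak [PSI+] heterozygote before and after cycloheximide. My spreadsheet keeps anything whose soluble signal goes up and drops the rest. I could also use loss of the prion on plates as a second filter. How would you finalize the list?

Rescore every mutant against a wild-type strain carrying the same variant before you drop any. Weak [PSI+] aggregates keep consuming monomer when translation stops, so the normal soluble signal goes down. A mutant that releases enough protein to cancel that whole loss looks flat, and your spreadsheet would reject it.

1. Match total Sup35 expression between each heterozygote and the control with two wild-type copies.
2. Use a wild-type pilot to choose an interval with a clear decline. About 100 minutes is a starting point, and each variant needs its own baseline.
3. Sample at least five log-phase cultures per strain. Divide each between cycloheximide alone and cycloheximide with 3 mM guanidine hydrochloride, which inhibits Hsp104, then sample at the chosen time.
4. Quantify soluble Sup35 by gel entry after incubation in 2% SDS at 53°C, and total Sup35 after boiling.
5. Compute R = soluble after / soluble before for every culture and treatment.
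6. Shortlist a mutant when statistics support both a higher R than wild type in cycloheximide alone and a lower R when guanidine is added. The returning decline matters because it argues against a protein that merely cannot incorporate, which would waste your purification effort. Use wild type with guanidine to judge the drug's general effect.
7. Check the treatments on semi-denaturing agarose gels. Polymers should shrink in cycloheximide and be larger when guanidine is present.
8. Retest negatives at a higher mutant-to-wild-type ratio, since sensitivity depends on dose.

Skip the plate filter. A weak variant can show enhanced resolubilization while keeping its colony color, and can even carry more heritable aggregates.

Finally, do not treat the order of R values as an order of release rates. The assay is indirect and does not demonstrate net clearance. Its support comes from one mutant across several variants and a kinetic model, so your purified proteins will be a useful independent check.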